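Antiviral surface tests ask how much virus a coating removes, usually relative to uncoated material. Yet bare steel can itself sharply reduce recovery of some viruses during long wet contact, making a working coating look useless.

Light-activated antibacterial coatings face a similar problem. Bare roughened plastic can take bacteria out of suspension, probably by adhesion, so subtracting its loss understates the coating's killing. In both cases, the reference moves the measurement in the same direction as the treatment.

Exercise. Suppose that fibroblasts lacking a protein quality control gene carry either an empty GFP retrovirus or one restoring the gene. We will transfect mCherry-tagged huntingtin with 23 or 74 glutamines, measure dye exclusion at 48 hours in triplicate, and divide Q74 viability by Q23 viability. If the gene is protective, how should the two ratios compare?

Solution. This reference is also a treatment, and whatever harm it does gets divided away. Q23 corresponds to the bare steel or plastic, and Q74 to the coating. The difference is that this reference may be active in just one line. If both proteins kill a quarter of the knockout cells and spare the rescued ones, both ratios equal one. A protective gene would appear irrelevant.

Cells with impaired proteostasis can die from normal huntingtin, and even from a fluorescent tag once they carry a GFP vector. The evidence is narrow, so test your own derivatives. For each line, plate reagent without DNA, mCherry alone, Q23 and Q74. Divide every construct's viable fraction by that line's reagent-only value, and inspect the controls before interpreting Q74/Q23. If they fall in either line, keep reagent-only wells as the denominator for both.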